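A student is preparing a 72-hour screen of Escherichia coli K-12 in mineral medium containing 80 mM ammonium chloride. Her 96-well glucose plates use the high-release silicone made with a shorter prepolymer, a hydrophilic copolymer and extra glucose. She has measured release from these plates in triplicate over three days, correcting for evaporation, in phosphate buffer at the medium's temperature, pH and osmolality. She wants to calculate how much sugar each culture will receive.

**Question 1. When does a matched buffer give the wrong feed, and is this such a case?**

It does so when the standard silicone matrix is calibrated without ammonium and then used with it, which overstates delivery about twofold. Her plates use the high-release formulation, which is almost unaffected by ammonium, pH or osmolality. Her buffer measurements therefore apply.

**Question 2. How should she calculate the supply?**

She converts concentrations to mass per well and fits m = v × t + m0 over the linear range, where v is the rate and m0 is the initial burst. She then reads off the mass at the time of interest, expecting roughly 25 mg by 72 hours. She should neither halve the slope nor borrow the standard plate's 0.9 mg intercept, because her formulation has its own rate and a larger burst.

**Question 3. How will she know that this supply controls growth?**

Once the initial batch phase ends, residual glucose should be close to zero and oxygen transfer should hold at a low plateau.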